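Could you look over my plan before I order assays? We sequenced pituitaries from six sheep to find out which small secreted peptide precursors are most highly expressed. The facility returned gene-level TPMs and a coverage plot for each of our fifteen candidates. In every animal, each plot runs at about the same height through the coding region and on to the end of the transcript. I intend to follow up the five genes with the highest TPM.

Go ahead with TPM. It can overrate a short peptide's gene when a long 3′ untranslated region is covered far more deeply than the coding sequence, and then you would rank on coding depth. Your plots are level across both regions, so that cause is absent and recounting should give much the same order. Average each gene's TPM across the six sheep, check that no single animal drives the result, and order assays for the top five. Those assays are still needed, because RNA levels only approximate peptide amounts.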